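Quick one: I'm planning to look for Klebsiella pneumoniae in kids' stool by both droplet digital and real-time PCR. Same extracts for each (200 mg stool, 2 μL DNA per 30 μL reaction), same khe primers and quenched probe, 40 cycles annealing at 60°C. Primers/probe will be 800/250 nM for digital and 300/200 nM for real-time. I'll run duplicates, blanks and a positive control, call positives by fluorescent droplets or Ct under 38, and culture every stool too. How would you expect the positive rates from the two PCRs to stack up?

I'd expect digital PCR to give a somewhat higher positive rate, with the extra positives mostly in low-load stools. Partitioning and endpoint reading tolerate stool inhibitors better, and a few copies can give clear droplets while drifting past Ct 38 in real-time. Well-colonised children should be positive by both, so the gap depends on how many sit near the detection limit.

Could E. coli or Enterobacter inflate the count? That is unlikely to matter, because khe is a fairly specific Klebsiella marker, and a signal needs both primers and the probe to bind at 60°C. Both assays also share those sequences. Set your droplet cutoff from the blanks and go ahead.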